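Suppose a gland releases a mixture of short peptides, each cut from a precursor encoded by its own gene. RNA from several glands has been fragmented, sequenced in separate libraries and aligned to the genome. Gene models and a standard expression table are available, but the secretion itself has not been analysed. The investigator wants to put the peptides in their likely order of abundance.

Sequencing samples RNA fragments, so depth at a position roughly tracks the number of molecules containing that position. Let the coding sequence have length C and depth c, and the 3′ untranslated region have length U and depth u. Neglecting the 5′ end, whole-transcript TPM is approximately proportional to

(Cc + Uu) / (C + U).

Only RNA containing the coding sequence can yield peptide, so the quantity we want is c. The expression reduces to c when u = c. But when U is much greater than C, it approaches u. A long, heavily covered untranslated region can therefore promote a barely produced peptide despite length normalisation.

The remedy is to measure c directly. Verify the coding boundaries, then divide aligned coding bases by C, counting each mate overlap once. Calculate 1,000,000 × c / Σc, summing over all coding genes, and rank by the replicate mean. Because averages hide gaps, inspect each leading gene's coverage, especially across the mature peptide.

The argument lacks benchmarking and omits translation, processing and stability. Mass spectrometry of the secretion provides the test.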